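When samples differ in a side property that affects their score, that difference is easily credited to biology. Lung cell lines, for example, sit beneath different depths of surface liquid. A deep layer possibly holds up nanoparticles, making the cells seem slow at transport even when doses are matched.

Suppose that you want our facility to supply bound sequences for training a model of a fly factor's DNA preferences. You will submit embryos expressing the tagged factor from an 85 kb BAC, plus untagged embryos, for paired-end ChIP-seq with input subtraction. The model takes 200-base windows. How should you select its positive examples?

Your candidate windows are unequally represented before any enrichment, so some may qualify through abundance alone. Extra copies can distort apparent binding as liquid depth may distort apparent transport. Probably because of those copies, suspect peaks can gather across the BAC's entire source interval despite both controls, and your model would learn background as binding.

ChIP/input ratios should cancel copy number in principle, but they are an untested fix here. Send us the clone's full coordinates, and we will withhold every peak within them. Derive the motif from the others first. Admit a withheld peak only with independent support, such as a strong match near a distinct summit. Leave the remainder out of both your positive and negative sets, since some may be real.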